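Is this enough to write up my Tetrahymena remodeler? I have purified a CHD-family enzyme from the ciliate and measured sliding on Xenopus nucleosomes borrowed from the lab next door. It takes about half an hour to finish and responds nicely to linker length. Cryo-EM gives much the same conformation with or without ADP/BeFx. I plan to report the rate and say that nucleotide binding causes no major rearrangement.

Writing it up now could attribute to your enzyme something caused by the borrowed histones. Ciliate histones differ considerably from vertebrate ones, and such differences can matter. Budding yeast INO80 is some 45 times slower on frog nucleosomes than on yeast ones, and its nucleotide-dependent rearrangement is hidden there. It still responds to linker length, so that control cannot clear your substrate.

This is established for one remodeler on artificial positioning DNA, so test your own as follows.

1. Most importantly, make a small batch of nucleosomes with all four Tetrahymena histones, using exactly the same DNA. Frog H4 is acceptable for yeast INO80, but you would need to validate that shortcut against your fully matched batch.

2. Run the substrates side by side under single-turnover conditions. Start with 10 nM nucleosomes and 40 nM enzyme, and confirm that more enzyme does not increase the rate.

3. Make sure you capture the rise. If either reaction is nearly over by the first sample, try 10°C or reduce ATP to about 80 µM. Apply the change to both.

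4. Fit the fraction remodeled to y = p + (y0 − p)exp(−kt). Here y0 is the fraction at time zero, p is the plateau and k is the rate constant you want to compare.

5. If the rates differ, exchange H2A–H2B, H3 and H4 separately. Check whether the fold effects multiply to the full difference, because one replacement may recover only part of it.

6. Collect structures with and without analog on the ciliate nucleosomes. Classify the datasets together, then trace particles back to their samples. Compare nucleotide occupancy, lobe closure, DNA unwrapping and accessory domain density. Keep otherwise good particles in which a domain fades, as they might be activated, although faint density alone does not prove that.

Until then, you can claim only that you detected no rearrangement on Xenopus nucleosomes.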